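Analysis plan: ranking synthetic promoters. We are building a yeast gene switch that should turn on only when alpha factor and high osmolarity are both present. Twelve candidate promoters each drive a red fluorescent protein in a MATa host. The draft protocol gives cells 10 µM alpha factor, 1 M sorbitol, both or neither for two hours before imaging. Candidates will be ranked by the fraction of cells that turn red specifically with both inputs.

We will substitute 0.75 M KCl for sorbitol and rank living cells only. Sorbitol with pheromone can kill roughly a third of cells, several times the loss expected with KCl. Because dead cells can fluoresce red, even an inactive promoter could look like a working switch. This expectation rests on limited strain evidence, so we will stain our host with 0.01% methylene blue in all four conditions and report blue cells divided by total cells. Dead cells will be excluded independently of reporter brightness, and identically treated reporter-free cells will establish the false signal.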